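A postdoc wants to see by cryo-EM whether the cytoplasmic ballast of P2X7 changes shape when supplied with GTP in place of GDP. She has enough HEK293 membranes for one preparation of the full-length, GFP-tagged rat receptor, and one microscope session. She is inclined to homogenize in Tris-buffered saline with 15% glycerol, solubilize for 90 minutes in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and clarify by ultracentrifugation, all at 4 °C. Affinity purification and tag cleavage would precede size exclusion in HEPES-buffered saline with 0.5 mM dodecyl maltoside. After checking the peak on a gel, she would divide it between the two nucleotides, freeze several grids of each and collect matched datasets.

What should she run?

The purification itself is unlikely to be the trouble. Cold dodecyl maltoside with cholesteryl hemisuccinate suits this receptor, its palmitoylated anchor helps keep the cytoplasmic region ordered, and nothing in the buffers should strip the ballast's zinc. Cleavage removes any interference from GFP. Activation through the extracellular ATP site is also a small concern, since GTP is a very poor agonist.

The more serious risk is that both samples will contain GDP. The ballast binds guanine nucleotide tightly and is likely to carry cellular GDP through the whole preparation. GTP can enter only as that GDP leaves, and a brief addition on ice may replace little of it. The release rate is uncertain, but a gel cannot reveal occupancy, and two identical GDP structures would consume the only session. The maps might not settle the matter either, because weak density for a third phosphate could mean either disorder or failed exchange.

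Stripping the site with EDTA would endanger the zinc, and prolonged warming would endanger the only batch. Long exposure to excess GTP, with released GDP washed away, is gentler. Hydrolysis should be slow in the cold without added magnesium.

She should keep the purification but divide the material on the affinity resin, washing each half repeatedly and holding it overnight in 1 mM fresh GTP or GDP, then maintaining that nucleotide through cleavage, size exclusion and freezing. Before committing the session, she should rapidly desalt an aliquot of each, denature it and measure the released nucleotides by HPLC, with a buffer-only sample to reveal carryover. If GTP clearly predominates in its half, the matched datasets are worth collecting. If GDP persists, the session should wait while exchange continues.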